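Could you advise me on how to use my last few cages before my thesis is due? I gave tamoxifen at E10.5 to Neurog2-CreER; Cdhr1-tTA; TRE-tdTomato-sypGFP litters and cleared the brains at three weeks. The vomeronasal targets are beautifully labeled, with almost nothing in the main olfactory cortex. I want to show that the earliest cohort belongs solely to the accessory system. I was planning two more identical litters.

Spend those cages on two different experiments. Your reporter barely reveals main bulb mitral axons, so identical litters would look accessory-only even with mitral cells tagged. Induce one at E12.5, the mitral tagging peak. If mitral axons are still missing, your empty cortex cannot support "solely." For the other, substitute ROSA26-TRE-mGFP and keep your drivers, dose and E10.5 injection. Cortical axons traceable to labeled mitral cells would mean the cohort is mixed. Accessory neurons are tagged earliest, but for now your thesis should name the reporter and allow that others were tagged alongside them.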